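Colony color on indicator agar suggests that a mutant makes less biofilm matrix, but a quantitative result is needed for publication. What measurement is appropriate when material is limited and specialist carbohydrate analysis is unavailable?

Use a Congo red depletion assay. Grow colonies without dye, suspend each in 0.5 ml PBS, and reserve an aliquot for total protein. Add Congo red to about 40 µg/ml, shake for an hour, pellet, and read the supernatant at 490 nm. Calculate bound dye from a cell-free control and standard curve, then normalize to protein, since clumping distorts OD.

Compare wild type, mutant and complemented strain across at least three independent cultures, ideally with a matrix-negative control. Report the result as Congo red binding, because the dye binds amyloids as well as polysaccharides. If binding is normal and your agar contained Congo red, compare colony counts with and without dye, since it can inhibit envelope mutants and mimic a matrix defect.

If your claim concerns polysaccharide specifically, use a microscale phenol-sulfuric acid assay on ethanol-precipitated matrix with glucose standards. Growing colonies on membranes limits agar carryover, which would inflate the reading.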